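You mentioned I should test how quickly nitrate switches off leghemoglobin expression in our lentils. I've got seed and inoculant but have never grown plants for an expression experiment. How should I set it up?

I'd grow nodulated plants without nitrogen for four weeks, give half of them 10 mM potassium nitrate, and measure leghemoglobin by RT-qPCR at 0, 4, 8, 24, 48 and 72 hours. Give the controls 10 mM potassium chloride and harvest them at every time too, because expression shifts with age and time of day. Five pots per group per time, with one shared starting set, makes 55 pots. If that's too many, keep 0, 8, 24 and 72 hours.

Sterilize the seed in 1% sodium hypochlorite for five minutes, rinse well, and germinate on damp paper. Check that the inoculant is in date and meant for lentil, then apply it as you plant two seedlings per one liter pot of autoclaved sand and vermiculite. Sow 20% extra, plus a few uninoculated pots to reveal stray rhizobia or nitrogen. A growth chamber with 16 hour days at about 22°C and nights at 18°C is ideal, though a greenhouse works with randomized blocks. Water with equal volumes of a nitrogen-free solution such as Broughton and Dilworth. Leave out the 0.5 mM nitrate that many recipes add. It permits nodulation but can lower leghemoglobin transcripts, at least in Lotus, so your controls could start partly repressed. To see whether lentil is as sensitive, test it as a separate dose.

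Before treating, dig up a few spares to confirm that the nodules are pink inside and to practice picking, which is slow with lentil. Start two hours after lights on, drench until the pots drain freely, and repeat daily. At each harvest, alternate treatments, pool 50 to 100 mg of upper root nodules per pot, and freeze them in liquid nitrogen within five minutes or so. Store them at minus 80°C. Each pot counts as one replicate.

Extract RNA in batches that mix treatments and times, treat it with DNase, and reverse transcribe equal amounts. Use two reference genes that you've checked are stable under nitrate, and find out which leghemoglobin genes your primers detect, as there are several. Compare delta Cq values with the controls from the same harvest. Expect a decline within a day or two, and add closer time points around it when you repeat.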